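A hasty reader of a genome report listing one deletion might call the patient a carrier. Yet the software can reject a larger deletion on the other chromosome copy because its read depth misses a preset cutoff, possibly through uneven coverage.

Protein searches have a similar blind spot. They customarily allow two uncut sites per peptide, whereas brief, hot digestion can leave many more, so real peptides are never scored. In each, a rule fitted to ordinary cases hides the others.

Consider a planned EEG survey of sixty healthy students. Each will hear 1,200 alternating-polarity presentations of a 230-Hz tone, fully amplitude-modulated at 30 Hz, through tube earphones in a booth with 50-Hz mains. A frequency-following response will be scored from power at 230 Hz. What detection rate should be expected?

This scoring also admits only the ordinary form of a positive. The single frequency corresponds to the depth cutoff or cleavage limit, and the hidden cases are students who follow the tone's sidebands, 200 and 260 Hz. Expect most to pass, with perhaps a few responders wrongly counted as negative. Evidence on how many is thin.

A healthy listener can show a sideband response without a detectable carrier response, so check before reporting "not detected". Exclude 200 Hz as a mains harmonic. Subtract the polarity averages, and divide the power at 230 and at 260 Hz by the mean of 20 neighbouring noise bins. Count a response if either ratio exceeds 4.05, which allows for two tests.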